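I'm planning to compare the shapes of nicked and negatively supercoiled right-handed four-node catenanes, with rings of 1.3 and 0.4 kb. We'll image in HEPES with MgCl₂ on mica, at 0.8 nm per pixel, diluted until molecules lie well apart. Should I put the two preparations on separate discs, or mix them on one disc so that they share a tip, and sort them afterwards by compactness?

Chance overlaps can imitate compact molecules, but at your dilution they should be rare.

The bigger issue is that mixing makes appearance your only label for an internal state. That's risky whenever mounting can erase the state's usual signature and something else can produce a similar one. The feature you sort by may then belong mainly to the other group.

In your case the signature is bunched crossings. Small supercoiled DNA loses most of its plectonemes on Mg²⁺-treated mica, as writhe can pass into twist. Meanwhile, right-handed linking induces positive writhe in the larger ring. The probable outcome is that a nicked ring folds into a loop encircled by the small one, while negative supercoiling works against the fold. If you called the compact molecules supercoiled, you would tend to swap the labels, and nothing on the mixed disc would tell you.

Use separate discs, and expect more clusters in the nicked sample and more open shapes in the supercoiled one. The explanation is unconfirmed, but that is the direction for this geometry and ion. Verify each stock on a gel, and image nicked and supercoiled unlinked plasmids in the same buffer. A 2.3 kb supercoiled plasmid should keep only about two of its ten or so crossings. Classify the catenanes by their crossing regions and the branches leaving each, allowing taut, bow-tie and unclassified forms as well as open and clustered ones. Do this before throwing out anything untraceable, or you'll selectively lose the clusters you want to count.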